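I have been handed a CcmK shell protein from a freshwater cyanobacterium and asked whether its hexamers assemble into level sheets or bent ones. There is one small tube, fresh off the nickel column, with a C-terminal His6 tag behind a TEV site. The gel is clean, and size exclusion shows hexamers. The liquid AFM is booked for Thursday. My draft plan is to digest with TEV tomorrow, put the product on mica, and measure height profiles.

What will hold it down, though? Mica is negative, and the cleaved protein may not stick. I would then add magnesium and more protein, which could pull the sheets flat and erase my answer. A flexible, positively charged tag probably holds them just clear of the surface, free to bend. So I will skip the digest and keep the whole linker.

Histidines gain charge below pH 7, so I need MES at pH 6.5 without divalent cations. A sulfonate buffer also favors extended curved assemblies of carboxysome proteins. I will deposit 50–100 ng and rescan for up to an hour, looking for islands surrounded by bare mica. If nothing lands, pH 6.0 comes before magnesium.

A layer somewhat taller than the hexamer's structural thickness would support tethering. I will section individual, unfixed patches and calculate slope as arctan(rim rise / horizontal distance).

The evidence for this is limited to one protein family, so I should request a different linker as a check. Even then, I can only claim curvature on mica.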